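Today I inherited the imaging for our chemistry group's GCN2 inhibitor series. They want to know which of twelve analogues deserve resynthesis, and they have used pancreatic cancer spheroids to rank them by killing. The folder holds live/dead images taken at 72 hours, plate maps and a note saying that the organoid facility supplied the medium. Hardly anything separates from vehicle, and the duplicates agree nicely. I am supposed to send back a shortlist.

A quick ranking could throw away active compounds because the medium kept their target cells alive. I need to ask whether the facility adds Y-27632, which can wipe out core killing by GCN2 inhibition in colon spheres. Agreeing duplicates would never reveal that. Still, the evidence is slim and results conflict across labs, so I must test it for our pancreatic cells and analogues.

I'll give spheroids three days to tighten, rinse them, and cross compound or vehicle with Y-27632 present or absent. I can leave nutrients alone, since dense spheres deprive their own centres. I'll also check that withdrawal preserves viability, size and packing.

My 72-hour readout will be dead-stain integrated density minus area times mean background, for core and rim individually. If death exceeds the matching vehicle only without Y-27632, I'll call it masking and look for cleaved caspase-3.

What about TP53? A mutant culture might never respond, so I need its genotype and a sensitive wild-type comparator. For remaining negatives, I'll assay suppression of starvation-induced ATF4. Glutamine withdrawal stays a side experiment, because inhibition could either rescue or kill those cells.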